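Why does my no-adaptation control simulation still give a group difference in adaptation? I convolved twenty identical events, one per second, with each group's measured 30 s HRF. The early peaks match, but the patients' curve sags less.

Most likely, your adaptation measure is picking up a group difference in the HRF undershoot. With identical events one second apart, the response during the train is essentially the running sum of the HRF. It peaks once the positive lobe has accumulated, then sags as the undershoots of earlier events add up. A shallower or later undershoot in patients gives the same early peak with less sag, without any neural adaptation.

To confirm this, plot each HRF's cumulative sum at 1 s spacing, which should reproduce the first 20 s of your curves. Then give both groups the same tail from the zero crossing onwards and rerun. If a difference survives, look at the width of the positive lobe. Also check that both HRFs return to baseline, since small offsets accumulate.

Your control is doing its job, showing that the expected group difference without adaptation isn't zero. Run it for each participant, using their own HRF if possible, and compare observed minus predicted adaptation indices between groups. Alternatively, fit sustained and decaying regressors convolved with that HRF.

The HRFs should come from independent data with brief events. Undershoots can partly reflect neural activity, so this doesn't prove the difference is vascular. EEG or MEG with the same train would test adaptation more directly.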